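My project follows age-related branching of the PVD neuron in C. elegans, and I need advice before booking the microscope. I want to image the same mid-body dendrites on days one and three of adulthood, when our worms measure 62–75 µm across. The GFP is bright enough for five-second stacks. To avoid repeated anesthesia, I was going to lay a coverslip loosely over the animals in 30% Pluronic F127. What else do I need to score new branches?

The loose coverslip stands out, because gel holds adults only when they also press firmly against glass. Yours would move approximately 120 µm per stack, or 24 µm with a modest squeeze from 40 µm spacers. Getting to 1–2 µm requires 30 µm spacers, which roughly halve their thickness. By the formula 1 − (bead diameter / worm width), your compression would be a suitable 0.52–0.60.

Suspend uniform 30 µm polystyrene beads in 30% w/v F127 at 4°C. Pipette it onto a coverslip and around the worms in 10 µL of buffer. Within two minutes, press the coverslip, coated side down, until one bead layer supports it. Once it sets at room temperature, image for no more than ten minutes, then free the animals with buffer.

Experience differs among labs, so confirm stillness with a five-second time-lapse of several worms, and register fine branches if needed. Adults recover well from short sessions, but subtle neuronal effects are untested. Compare day-three branching with that of siblings mounted for the first time.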